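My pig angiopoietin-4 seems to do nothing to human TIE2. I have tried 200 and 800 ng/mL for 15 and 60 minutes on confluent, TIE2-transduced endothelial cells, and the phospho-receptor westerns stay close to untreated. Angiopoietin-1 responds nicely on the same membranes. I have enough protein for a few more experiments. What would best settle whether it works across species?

A western reports the average state of TIE2 throughout the cell, whereas angiopoietins activate it at the borders between confluent cells. When a fraction f of baseline signal increases k-fold, the band changes by only 1 + f(k − 1). With small f, further doses and times may leave you equally uncertain.

Spend the remaining protein on immunofluorescence. Give confluent coverslips an hour of ligand, titrated from roughly 200 ng/mL, with vehicle, angiopoietin-1 and the recruitment control angiopoietin-2 in parallel. Stain fixed cells for nuclei, TIE2 and its phosphorylated Tyr992, then acquire images at fixed settings without saturation. Draw several hundred randomly selected borders per condition with the phospho image switched off. Within each, divide background-corrected phospho intensity by background-corrected total intensity.

An increase over vehicle that holds across three or more independent experiments demonstrates cross-species activity despite your westerns. No increase, with successful controls, supports inactivity in this system. Experience with this assay covers few ligands, so confirm that soluble TIE2 blocks any response.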